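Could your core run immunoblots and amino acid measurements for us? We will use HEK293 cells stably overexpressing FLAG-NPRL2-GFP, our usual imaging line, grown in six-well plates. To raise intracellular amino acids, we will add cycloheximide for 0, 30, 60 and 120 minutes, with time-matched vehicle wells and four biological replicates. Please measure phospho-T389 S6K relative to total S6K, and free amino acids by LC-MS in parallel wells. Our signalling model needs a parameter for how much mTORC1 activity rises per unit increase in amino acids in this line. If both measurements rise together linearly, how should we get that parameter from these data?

Once cycloheximide stops elongation, amino acids that would have entered protein accumulate, exchange with the medium or are catabolised. Washing can lose some, and carried-over medium can add some, but a rapid cold rinse and extraction handle both adequately. Extraction also merges cytosolic and lysosomal pools, which is acceptable for an empirical whole-cell parameter. Parallel wells and time-matched vehicle controls are sound.

The signal then passes through the amino acid sensors and GATOR1, which contains NPRL2. Overexpressing that subunit may alter sensitivity, but you want a parameter for this line, so that alone is no objection. What matters is whether the machinery stays constant during treatment. Cycloheximide stops its replacement while degradation continues. Excess tagged NPRL2 may be unstable, although losing unassembled copies need not change GATOR1 activity. Short-lived inhibitors such as REDD1 can also decay well within two hours. Either loss could raise mTORC1 activity independently of amino acids.

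At lysis, all these contributions end up in one phospho-T389 band. Dividing by total S6K corrects for substrate abundance but cannot apportion the causes. Amino acid accumulation and inhibitor loss both progress with time in drug, so they could produce an excellent straight line with the wrong slope. Vehicle wells experience neither, and four replicates only make the confounded estimate more precise. A stable NPRL2 blot would not clear the other regulators. The input therefore has to be varied while protein synthesis continues.

Do not take the parameter from the cycloheximide slope. I am confident these data cannot isolate it, although inflation by inhibitor loss remains a risk of unknown size. We should run both assays on a short, fixed-duration titration of medium amino acids in this line, without cycloheximide. Fit phospho-T389/total S6K against measured intracellular concentration, and use the local slope at your normal culture condition.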